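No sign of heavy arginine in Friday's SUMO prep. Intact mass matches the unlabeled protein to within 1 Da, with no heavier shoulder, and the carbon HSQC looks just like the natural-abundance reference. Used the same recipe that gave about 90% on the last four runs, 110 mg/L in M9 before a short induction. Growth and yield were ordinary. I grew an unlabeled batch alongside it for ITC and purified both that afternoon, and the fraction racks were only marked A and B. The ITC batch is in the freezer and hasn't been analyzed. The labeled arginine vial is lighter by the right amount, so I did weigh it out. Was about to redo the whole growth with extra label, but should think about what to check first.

My bet is that A and B got swapped and your labeled SUMO is in the freezer. Thaw a little of the ITC batch and get its intact mass before growing anything. Poor uptake or dilution should leave some heavy species, whereas a completely unlabeled protein from a recipe that worked four times points to the wrong sample.

For 13C6 arginine, expect an extra 6 Da per arginine, or 10 Da if it is also 15N4. At 90% incorporation you'll also see species one or two heavy residues short. If the MS queue is slow, a short carbon HSQC will settle it, with strong arginine Cδ peaks near 43 ppm in carbon and 3.2 ppm in proton. Keep that batch out of the calorimeter until you know.

- If the freezer batch is heavy, relabel both samples and correct the notebook. Use the heavy one for NMR and the light one for ITC, after dialysis into the ITC buffer. Nothing needs regrowing.
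- If both are light, the label probably never reached the culture, since the lighter vial only proves that it was weighed. Look for a leftover stock tube or another flask that could have received it, and check that you didn't sample the same batch twice. Any saved pellet or induced gel sample from each flask can be checked by tryptic digest and MS.
- If the label definitely went in, check the vial by MS, especially if it is a new lot, and find out whether the medium contained casamino acids or other unlabeled arginine. That is less likely, because dilution would usually leave a shoulder.

If you do need to repeat it, stay at 110 mg/L and confirm incorporation on a 25 mL culture first, as extra label won't fix a handling error. Next time, give each batch its own tape color from flask to fraction rack, and freeze 1 mL of each culture at harvest.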